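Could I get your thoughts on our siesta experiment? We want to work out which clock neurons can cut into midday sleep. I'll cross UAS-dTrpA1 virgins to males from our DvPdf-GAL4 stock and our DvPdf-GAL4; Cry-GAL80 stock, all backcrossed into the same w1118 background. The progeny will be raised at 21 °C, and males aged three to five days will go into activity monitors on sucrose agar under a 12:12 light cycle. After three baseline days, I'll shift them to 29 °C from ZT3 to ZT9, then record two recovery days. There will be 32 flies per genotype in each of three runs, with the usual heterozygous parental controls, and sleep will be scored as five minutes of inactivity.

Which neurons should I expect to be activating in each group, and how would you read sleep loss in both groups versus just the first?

With DvPdf-GAL4 alone, expect to activate the PDF-positive small and large LNvs, the fifth s-LNv and about four LNds per hemisphere. Cry-GAL80 should silence GAL4 in the LNvs, the fifth s-LNv and the CRY-positive LNd, leaving roughly three CRY-negative LNds. I am surer of the first pattern than the second, because GAL80 acts wherever its promoter fragment has been active, which need not match CRY protein.

Sons receive their X from the UAS mothers, so an X-linked driver or repressor would never reach your test flies. With the usual autosomal insertions, that worry disappears. Rearing at 21 °C should keep dTrpA1 essentially closed during development. Warming will itself change the siesta, often deepening it, but the parental controls experience the same pulse, and midday sleep in males leaves plenty of room for a decrease.

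The risk that remains is where the GAL80 ends up. Too little in the LNvs could leave arousal-promoting cells active, making their effect look like that of the LNds. Expression in the CRY-negative LNds could instead leave you activating almost nothing. Your behavioral controls cannot distinguish either case from the intended pattern.

I would run the experiment as designed, and alongside it cross both stocks to UAS-GFP, staining about ten male brains each for GFP, PDF and PER after identical rearing. Compare each genotype's change from baseline at ZT3 to ZT9 with that of its parental controls. If the expected cells are labeled, sleep loss in both groups suggests that the CRY-negative LNds are sufficient, subject to any labeled non-clock cells, while leaving open a contribution from the others. Loss in only the first means that the effect needs some of the GAL80-blocked cells, alone or together with the remaining LNds. It would not single out PDF neurons, since you also removed CRY-positive evening cells.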